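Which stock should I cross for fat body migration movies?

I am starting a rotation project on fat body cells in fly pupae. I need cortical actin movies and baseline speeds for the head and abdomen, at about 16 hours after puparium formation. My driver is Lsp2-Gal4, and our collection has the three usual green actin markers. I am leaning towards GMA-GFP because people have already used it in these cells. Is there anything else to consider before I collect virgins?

Cross to LifeAct-GFP. Despite its reputation for causing defects elsewhere, it does not significantly affect speed in these cells with your driver. GMA-GFP does, apparently slowing them, and its track record will not protect your baseline. You could easily miss this, because GMA-GFP lacks the thick bundles, internal rings and overly stable meshwork that accompany slowing by Utrophin-GFP.

That advice rests on particular transgenes, so verify your insertion. Prepare Lsp2-Gal4 pupae expressing nuclear mCherry, about 20 with LifeAct-GFP and 20 without. Three hours of low-magnification widefield imaging at 90-second intervals is enough. Track nuclei in Z projections, fix errors and keep tracks of at least 90 minutes. Average path length over duration for each pupa. Your bias is labelled speed divided by control speed, minus one, with pupae as replicates for the confidence interval.

Analyse the regions separately, expecting around 3 µm/min in the head and 2.3 µm/min in the abdomen. Your confocal movies should also show about two waves per cell and a shifting, partial cortical meshwork.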